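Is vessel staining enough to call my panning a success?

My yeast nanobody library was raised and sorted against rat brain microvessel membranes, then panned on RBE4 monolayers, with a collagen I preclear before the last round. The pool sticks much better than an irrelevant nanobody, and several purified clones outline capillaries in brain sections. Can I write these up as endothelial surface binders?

Writing them up now could mislabel basement membrane binders as surface binders. Microvessel preparations carry extracellular matrix, and clones against it can dominate a library. They outline capillaries, and they beat irrelevant controls by gripping the matrix that RBE4 cells deposit. Your preclear came late and offered only one matrix protein.

Make RBE4 matrix by culturing nearly confluent cells for 4–6 days with a tolerated amount of 500 kDa dextran sulfate. Strip the cells briefly with 0.5% Triton X-100 plus 20 mM ammonium hydroxide, rinse thoroughly, and check that matrix survives. Test your pool and clones on it, since support for this approach in nanobody libraries is indirect.

Unless matrix binding is at background, restart from the pool you had before panning. Open every round with two hours on blocked matrix at 4°C, then transfer the nonbinders and two washes to live cells. Track output divided by input on each substrate until the cell value is well above both the matrix and control values. Finally, require soluble clones to stain live cells as well as vessels.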